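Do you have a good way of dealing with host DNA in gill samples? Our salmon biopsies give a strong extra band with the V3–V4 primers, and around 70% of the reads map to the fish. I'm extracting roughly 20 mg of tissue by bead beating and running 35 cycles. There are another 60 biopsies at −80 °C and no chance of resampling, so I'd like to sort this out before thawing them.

I'd keep the biopsies frozen and try different primers on your existing extracts first. The extra band is most likely salmon 18S or mitochondrial rRNA gene product, so check which your host reads match.

1. Compare your current pair with V4 (515F/806R) and V1–V2 on four to six extracts, plus a mock and a blank. Either may reduce host reads, but V4 can amplify mitochondrial DNA, so confirm by sequencing.

2. Try undiluted, 1:5 and 1:25 template, about 30 cycles, and an annealing gradient. Excess host DNA and permissive annealing encourage mispriming.

3. If the bands separate cleanly, gel-purify the bacterial one from the pooled library. Beads work only when the size difference is large.

4. If one host sequence still dominates, design a PNA clamp or C3-blocked oligo against it, and check for bias with the mock.

I'd avoid differential lysis kits here, because freezing damages bacteria and their DNA gets digested along with the host's. When you extract, favour filaments over arch cartilage and keep half of each biopsy frozen if size allows.

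The fallback is simply to sequence deeper. At 70% host, 100,000 reads still leaves about 30,000 bacterial reads, usually plenty. Use one protocol for all samples you'll compare.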